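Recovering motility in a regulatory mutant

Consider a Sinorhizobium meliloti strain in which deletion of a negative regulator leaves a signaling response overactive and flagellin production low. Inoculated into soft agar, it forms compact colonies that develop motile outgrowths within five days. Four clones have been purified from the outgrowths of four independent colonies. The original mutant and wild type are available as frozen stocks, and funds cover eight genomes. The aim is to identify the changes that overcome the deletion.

Cells at a spreading edge have been selected both for overcoming their defect and for moving outward faster in general. One clone can acquire both kinds of mutation within days. If general adaptations cluster in one gene while suppressors scatter across a pathway, counting hits picks the wrong gene. The essential control is therefore wild type that has undergone the same selection.

1. Grow independent wild-type colonies alongside the mutant with identical medium, temperature, lighting and duration. Pick and purify their edges in the same way, however normal they appear.

2. Sequence the two unselected parents, the four escapers and two independent wild-type edge isolates.

3. Call variants, including large deletions, and remove those present in each isolate's parent.

4. Compare backgrounds by gene, because the exact substitutions may differ. A gene altered in both is a probable assay adaptation, even when all four escapers carry it.

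5. Sort the mutant-specific changes by operon and pathway before discarding any as passengers. Because this deletion overactivates a response, look for damage to its various activators.

6. Resolve ambiguous genes by sequencing them alone in more wild-type edge isolates. If a fraction f of selected wild-type lineages carries a mutation in the gene, n controls miss it with probability (1 − f)^n. At f = 0.5, two controls miss it one time in four.

7. Test whether the escapers make flagellin again. Rebuild the candidate suppressor and the shared adaptation in the unselected mutant, singly and together, and place the adaptation in wild type. Measure spreading early, before fresh suppressors arise.

Report only candidates until reconstruction is complete. The evidence behind this approach is slight and lacks rebuilt alleles. How often the problem occurs across species is unknown, and shared mutations may still contribute to escape. The control matters less where the assay places little selection on wild type.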